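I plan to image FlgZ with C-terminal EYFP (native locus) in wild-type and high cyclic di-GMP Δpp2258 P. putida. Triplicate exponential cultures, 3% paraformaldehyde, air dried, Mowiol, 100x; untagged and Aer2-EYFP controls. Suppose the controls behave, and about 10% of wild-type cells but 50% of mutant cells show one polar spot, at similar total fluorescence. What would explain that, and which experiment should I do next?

My starting point is that FlgZ is a YcgR-like PilZ protein, and such proteins engage the flagellar motor when they bind cyclic di-GMP. Since P. putida has polar flagella, more polar spots at similar total fluorescence suggests redistribution of existing protein.

Could EYFP have inactivated FlgZ, leaving me looking at a dead protein? A tag could impair motor braking, but to explain this result it would have to create a fivefold, strain-dependent polar preference. A wholly inactive or aggregating fusion should behave much the same in both strains at equal abundance, so I think that is unlikely. Fixation and drying are likewise shared, and the controls argue against a general imaging artefact.

I also wonder whether the mutant simply has more motors to bind. That would require a large increase in flagellated cells, whereas high cyclic di-GMP generally suppresses flagellar expression, so I doubt it accounts for the difference.

My reading is that elevated cyclic di-GMP drives FlgZ to the pole, probably to the flagellar motor or its stators. Next I would mutate the conserved arginines of the PilZ RXXXR motif in the native-locus fusion and image it in both backgrounds, confirming full-length protein at normal levels by blot. I expect the mutant's 50% to fall to the wild-type level or below, which would tie recruitment to nucleotide binding. A soft-agar comparison of tagged, untagged and flgZ-deleted Δpp2258 strains alongside would show whether the fusion also retains its effect on motility.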